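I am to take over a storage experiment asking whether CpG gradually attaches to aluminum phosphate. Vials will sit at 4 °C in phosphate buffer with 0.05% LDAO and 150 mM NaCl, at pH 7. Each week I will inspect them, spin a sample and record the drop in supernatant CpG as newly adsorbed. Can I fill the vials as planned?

I would be giving one name to an overall change. If two processes feed that change, the one I name gets the credit for both. It reminds me of treated tumors that keep their size after losing cancer cells, probably because fluid and dead tissue make up the bulk.

What else could make up my drop? The adjuvant is negative, so most CpG should remain free, and 0.05% LDAO can remove free CpG, apparently by precipitating it. Neutral pH and physiological salt don't prevent that, and inspection may show nothing. I might report slow adsorption when the formulation is really incompatible.

Others' findings are mixed, so I need my own check first. I'll store aluminum-free CpG with and without LDAO, spin both and compare them against matched blanks. The detergent-free vial must be my reference, since the other could decline too. If recovery is incomplete, I'll reduce or remove LDAO before filling. I'll also repeat that pair at every time point, because overnight recovery won't vouch for weeks.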